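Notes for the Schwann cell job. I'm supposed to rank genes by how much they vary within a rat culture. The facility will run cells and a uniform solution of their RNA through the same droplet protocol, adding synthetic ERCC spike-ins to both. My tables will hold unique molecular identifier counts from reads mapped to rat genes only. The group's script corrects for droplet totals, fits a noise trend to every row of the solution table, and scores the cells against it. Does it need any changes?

Droplets filled from one RNA solution differ only for technical reasons, which is why they can supply a noise baseline. What I have to consider is which molecules set it.

In some controls of this kind, the sample's own genes show little beyond Poisson counting noise after correction for totals, whereas ERCCs scatter more widely. A trend through those ERCCs sits too high and conceals variable genes. Not every lab gets that result, so anyone whose fit includes spike-ins should plot them beside their control genes first.

Could they get into my fit? They'll be in the tubes, but only reads mapped to rat genes will be counted. The table will have no ERCC rows, and ERCCs won't contribute to the droplet totals. However noisy they are, the trend will be measured from the same rat transcripts that I want to score.

The correction for totals is the other thing I'd insist on, and it's already there. I'll run the script unchanged and send the group its ranking.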